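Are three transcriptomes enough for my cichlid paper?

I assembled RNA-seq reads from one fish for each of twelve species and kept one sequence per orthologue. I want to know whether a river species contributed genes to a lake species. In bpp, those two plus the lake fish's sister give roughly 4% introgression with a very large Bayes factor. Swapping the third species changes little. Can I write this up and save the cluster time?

Run all twelve before writing, plus sets of about five containing lineages involved in major gene flow elsewhere. Fit both sizes with and without those other events. With one sequence per species, either change can create or erase decisive support for a few percent of introgression, even when triplets agree. Random halves of the loci make the big runs cheaper. Claim the event only if support persists everywhere, and call disagreement unresolved, since the largest model could also mislead. How often this happens is unknown, so check it on your fish.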